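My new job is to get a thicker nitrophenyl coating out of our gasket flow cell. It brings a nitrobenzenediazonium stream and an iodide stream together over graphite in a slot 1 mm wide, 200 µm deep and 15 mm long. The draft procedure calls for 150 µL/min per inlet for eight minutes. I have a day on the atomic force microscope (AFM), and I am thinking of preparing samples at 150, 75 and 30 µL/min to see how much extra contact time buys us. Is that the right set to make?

That set only looks downward, and the better flow could be above 150. With this chemistry on graphite in a smaller channel, 400 µm by 120 µm by about 7 mm, several minutes at slow flow give only a monolayer, just as very fast flow does. Intermediate flow gives about double in the middle, and slow flow takes an hour to nearly draw level. Eight minutes is short enough for slowing down to be a risk. I cannot simply borrow that channel's 50 µL/min either, since our cell may peak elsewhere or respond differently altogether.

First, I will change the set to one fifth of the draft flow, the draft flow itself and four times it, which means 30, 150 and 600 µL/min per inlet. Concentrations stay fixed, and every run lasts the real eight minutes, because longer runs could hide a difference that matters to us.

Second, I will make two samples at each flow. The six runs need about 12.5 mL of each solution, plus priming volume.

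Third, I will mark the flow direction and the iodide side, and measure every piece on the centreline, 7.5 mm along. In the smaller channel, thickness at intermediate flow varies both along and across the track, so a wandering measurement spot could pass for a flow effect.

Fourth, I will scratch to bare graphite, take the step height by AFM, and estimate the area occupied by holes in the undisturbed film nearby. Raman would be quicker, but the D/G ratio stays nearly level where thickness changes.

Finally, I will compare the differences between flows with the spread within each pair. If none stands clear, I will pick on coverage and reagent use. If one does, it goes into the procedure, and my first move for any further thickness will be a longer run at that flow.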